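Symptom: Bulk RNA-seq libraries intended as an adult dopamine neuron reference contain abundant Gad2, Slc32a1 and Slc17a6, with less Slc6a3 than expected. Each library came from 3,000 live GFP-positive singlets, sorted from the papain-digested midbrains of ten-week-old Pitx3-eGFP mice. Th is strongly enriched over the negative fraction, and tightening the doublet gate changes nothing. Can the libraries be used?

Label these libraries as Pitx3-expressing neurons. The reporter also marks neurons low in Dat (Slc6a3), roughly half of them non-dopaminergic. Isolation can raise Dat-low cells from about a tenth of labelled cells to over half, while Th enrichment still looks convincing.

Sort again, requiring both GFP and a Dat-Cre-driven red reporter, and report that this omits Th-positive, Dat-low subtypes. Score Th and Slc6a3 cell by cell in a sorted aliquot and in age-matched sections that include the midline, then compare the proportions. Evidence on the bias's size is limited, so rely on your own counts.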